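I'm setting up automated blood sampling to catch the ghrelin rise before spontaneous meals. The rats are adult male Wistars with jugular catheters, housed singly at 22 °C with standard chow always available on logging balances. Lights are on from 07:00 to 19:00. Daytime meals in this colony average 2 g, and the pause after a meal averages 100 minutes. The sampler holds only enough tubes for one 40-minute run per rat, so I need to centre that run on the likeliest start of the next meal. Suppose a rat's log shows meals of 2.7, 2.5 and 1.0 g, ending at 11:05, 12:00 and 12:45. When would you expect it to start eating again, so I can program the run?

The last meal was 1.0 g and ended at 12:45. The colony averages imply about 50 minutes of pause per gram, so the simple prediction is 13:35, while using the average pause alone gives 14:25.

If I centred a run on 13:35 and the rat slept through it, what would I have overlooked? Most probably it would be the food still in its stomach. This animal has eaten 6.2 g in under two hours, roughly three times the usual amount for such a stretch. The last meal may have been small precisely because the rat was already full, in which case its size is a poor guide to the following pause.

The two short gaps might instead mark a habitually frequent feeder, but two intervals are thin evidence, and sustaining that intake through the light phase would be unusual. Spillage could inflate the weights, though nothing here suggests it. Lights-off is still six hours away, so the evening rise in feeding should matter little. Carried-over fullness remains the most credible influence.

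Crediting every gram with 50 minutes from about 11:00 would put the next meal after 16:00, but that probably overshoots, since a fuller gut empties faster. As a rough model, I assume that gut contents halve every 100 minutes and that a typical meal takes them from 2 g to 4 g. This rat would then hold about 4.7 g at 11:05, 5.7 g at 12:00 and 5.2 g at 12:45. Falling back to 2 g would take a little under 140 minutes.

I would expect eating to resume at about 15:00 and would program the run for 14:40 to 15:20. My one check is to align the samples afterwards with the logged meal onset, counting only those preceding it as premeal. I am fairly confident of a longer than average pause, but spontaneous meals vary enough that even this window could well miss.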